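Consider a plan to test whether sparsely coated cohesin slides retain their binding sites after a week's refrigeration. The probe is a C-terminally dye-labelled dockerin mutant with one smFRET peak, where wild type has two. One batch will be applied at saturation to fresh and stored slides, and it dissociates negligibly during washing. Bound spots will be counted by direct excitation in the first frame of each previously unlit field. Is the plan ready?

Photobleaching is the obvious concern, but counting first frames in unlit fields makes it negligible.

A subtler feature is that the probe combines a mutation with a label, and an appended group can hinder contacts even from the end of a chain. Thus a dye on the protein-binding end of a Cas13 guide RNA can stop it marking its target, probably by disturbing folding or recognition. On a dockerin, a dye can weaken one orientation selectively, so a single peak doesn't prove that the mutation alone blocks the other. That claim would require independent measurements of the mutant with and without dye.

Such a bias may well exist here, but it matters only if the answer depends on which way the probe faces. At saturation, an active cohesin yields one spot in either orientation, and both slides receive the same probe.

The plan can therefore proceed unchanged. Divide the spot density on stored slides by that on fresh slides, and report the fraction of sites retained.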